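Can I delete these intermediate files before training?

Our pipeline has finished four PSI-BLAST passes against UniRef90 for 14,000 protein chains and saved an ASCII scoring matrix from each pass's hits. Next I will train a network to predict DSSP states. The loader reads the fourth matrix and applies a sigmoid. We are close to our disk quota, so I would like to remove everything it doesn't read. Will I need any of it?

Your loader reads only pass four, so the files you would delete are probably your best inputs. Successive passes draw in more distant proteins, whose local structures can depart from the query's. Keep matrices one and two, and concatenate their log-odds into 40 features per residue, alongside one-hot amino acid identity. That could recover about two accuracy points. Removing the sigmoid may help slightly too, by keeping high scores distinguishable. This does not hold in everyone's hands, so compare both loaders on validation chains over several seeds before deleting anything.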